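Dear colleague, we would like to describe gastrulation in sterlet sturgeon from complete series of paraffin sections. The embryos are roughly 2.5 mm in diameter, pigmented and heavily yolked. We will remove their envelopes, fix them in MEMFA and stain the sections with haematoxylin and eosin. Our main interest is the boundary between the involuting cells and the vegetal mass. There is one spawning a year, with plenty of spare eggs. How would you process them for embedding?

Dear colleague, I would plan around what fills these embryos. Embedding depends on each liquid replacing the last all the way to the centre, and a closely packed interior may take far longer over this than its width suggests. Wherever replacement is incomplete, the specimen is left unsupported.

In yours, the yolk could retain alcohol after brief clearing and so shut out the wax. The vegetal mass would then tear away at the very boundary you want, leaving gaps that might pass for natural clefts.

In Xenopus blastulae and gastrulae, overnight xylene is reported to improve sectioning, even though histology manuals warn of brittleness. Slow exchange in yolk is probably responsible, but that hasn't been tested, and the evidence is one laboratory's impression. Whether sturgeon behaves likewise needs checking.

Start your spares on the frog schedule: 70% ethanol for 24 hours, absolute ethanol for one hour, absolute isopropanol for one hour, pure xylene for 12–16 hours, and paraffin at 65°C for one hour. Process siblings identically except for a 30-minute clearing, and compare the fraction of intact sections from each embryo. If centres are still soft, look for incomplete dehydration, clearing or infiltration before you shorten the xylene.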